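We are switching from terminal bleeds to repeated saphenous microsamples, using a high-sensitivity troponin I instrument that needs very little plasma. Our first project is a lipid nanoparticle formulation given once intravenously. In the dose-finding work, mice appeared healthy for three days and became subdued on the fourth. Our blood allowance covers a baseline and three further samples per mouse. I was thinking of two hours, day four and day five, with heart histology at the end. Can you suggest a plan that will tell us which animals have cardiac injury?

Spend all three post-dose samples on the days when the mice look healthy. Following individuals on a sensitive instrument will not help if you draw blood before leakage starts and after it ends. Troponin can be high well ahead of illness, then return to baseline while the damage remains.

1. Confirm from your dose-finding records when the earliest signs appeared. If further work shows onset approaching 24 hours, bring that day's sample forward.
2. Take the baseline, then sample at 6–8, about 24 and about 48 hours. If you must lose a draw, give up the 6–8-hour one. Keep both later draws, because troponin may subside after 36 hours or still be plainly elevated at 48.
3. Put vehicle mice through identical restraint and bleeding. Compare each animal with its own baseline and with controls at the same hour, so that effects of repeated handling are not blamed on the formulation.
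4. If volume permits, measure heart-type fatty acid binding protein and myoglobin as supporting evidence. Troponin counts most, since skeletal muscle disturbed during leg bleeds can release the others.
5. Take terminal blood when animals are euthanized, preferably from the vena cava. A normal result then does not erase an earlier rise.
6. Place small pieces of heart in glutaraldehyde for electron microscopy. Your planned histology can miss injury in mice, so it can neither rescue badly timed draws nor overrule raised troponin.

The evidence behind these hours is narrow, and laboratories do not all see the same pattern. Check it for your particles in a pilot, spreading roughly 2, 6, 12, 24, 36, 48 and 72 hours across staggered groups within your blood limits and humane endpoints. Then keep the earliest clear rise and a later time that is still elevated. Describe any mouse without a rise as negative at the sampled times only.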